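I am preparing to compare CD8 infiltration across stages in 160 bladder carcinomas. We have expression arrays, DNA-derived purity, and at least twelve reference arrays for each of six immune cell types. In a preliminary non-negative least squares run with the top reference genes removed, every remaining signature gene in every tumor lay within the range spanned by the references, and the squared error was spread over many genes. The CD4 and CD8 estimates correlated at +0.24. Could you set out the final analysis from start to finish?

The standard fit will serve here. It runs into trouble when a few signature genes are moderate in the references but extreme in tumors. Those genes dominate squared error and push shared signal toward one of two similar cell types, which can give CD4–CD8 correlations of -0.3 or below. Your tumors have no such extreme genes, and the positive correlation is consistent with that, so there is no reason to prune genes by their tumor expression.

1. Keep immune signature genes that correlate negatively with purity, using r ≤ -0.2 and P ≤ 0.05. This favors genes expressed by infiltrating cells.
2. Batch-correct the tumor and reference arrays together, so that processing differences are less likely to be fitted as cell abundance.
3. Take the median profile for each cell type. Your twelve arrays meet the minimum of ten. If any profiles correlate at 0.9 or above, retain only one of them, since the fit cannot separate them reliably.
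4. Remove the union of each reference's top 1% most expressed signature genes, whose high variance makes the fit unstable.
5. For each tumor, minimize Σ_g (Y_g − Σ_c f_c X_gc)² on the linear scale with every f_c ≥ 0. Here Y_g is tumor expression of gene g, X_gc is its expression in cell type c, and f_c is the abundance you want.
6. Record the Pearson correlation between CD4 and CD8 in the final run. Provided it stays above -0.3, use the estimates as they stand.
7. Compare the CD8 coefficients across stages, for example with a Kruskal–Wallis test.

These coefficients are relative abundances. You can compare one cell type across your bladder tumors, but you cannot compare cell types or cancers, or divide the coefficients to get a CD4:CD8 cell ratio. If sections are available, CD8 staining is the best independent check. A methylation-based leukocyte fraction would check only total infiltration.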